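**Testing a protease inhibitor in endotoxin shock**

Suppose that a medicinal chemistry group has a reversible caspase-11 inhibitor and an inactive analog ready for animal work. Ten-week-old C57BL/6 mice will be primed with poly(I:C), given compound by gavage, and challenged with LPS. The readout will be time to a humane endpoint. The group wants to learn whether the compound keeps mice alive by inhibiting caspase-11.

A quick success at a mild LPS dose could credit the compound with the wrong target. Below about 25 mg/kg LPS in PBS, primed mice still need TLR4 to die, so a compound that merely blocks TLR4 can rescue them. Microgram-per-kilogram challenges in Opti-MEM have the same weakness, however well they separate *Casp11*−/− mice from wild type. The experiment needs a challenge that is lethal without TLR4.

Begin with 10 mg/kg low-molecular-weight poly(I:C), followed seven hours later by 25 mg/kg LPS in PBS, both intraperitoneally. This threshold comes from one C57BL/6 colony and priming schedule, so pilot it whenever the colony, LPS lot or schedule is new. Use small, matched groups of wild-type, *Tlr4*−/− and *Casp11*−/− mice.

Keep the dose if the first two genotypes reliably reach endpoints, even at different times, and the *Casp11*−/− mice do better than wild type. If the *Tlr4*−/− mice recover, whether or not wild-type mice do, raise the dose and repeat. If no dose meets these conditions, survival cannot isolate caspase-11 in your animals.

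Next, calculate group sizes for partial rescue. Only about a quarter of *Casp11*−/− mice survive this challenge, and a selective inhibitor should not be expected to beat deletion of its target. Lowering the dose to enlarge the effect would restore the dependence on TLR4.

Give compound, vehicle and inactive analog to separate groups of both wild-type and *Tlr4*−/− mice. Observe them beyond 48 hours under humane endpoints, because TLR4 still speeds death and a delay can look like rescue.

Lasting protection in *Tlr4*−/− mice rules out TLR4 blockade as the compound's only action. Name caspase-11 as the target when you have both that result and supporting binding or enzyme assays.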